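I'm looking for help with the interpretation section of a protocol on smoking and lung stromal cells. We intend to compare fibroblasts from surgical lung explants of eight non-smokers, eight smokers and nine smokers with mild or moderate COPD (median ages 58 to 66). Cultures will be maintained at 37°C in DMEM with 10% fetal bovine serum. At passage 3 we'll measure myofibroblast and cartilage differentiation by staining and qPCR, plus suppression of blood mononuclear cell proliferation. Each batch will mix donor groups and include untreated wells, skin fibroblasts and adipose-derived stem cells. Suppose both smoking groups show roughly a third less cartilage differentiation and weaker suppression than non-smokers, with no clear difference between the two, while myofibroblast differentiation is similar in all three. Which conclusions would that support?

Explant cultures are expanded away from smoke in a common medium, so differences at passage 3 reflect properties that persist outside the lung. Expansion can eventually cause senescence and reduce differentiation, but passage 3 is early, donor ages are similar, and handling is shared across mixed batches. Culture-induced exhaustion is therefore an unlikely explanation. If smokers' cells arrive already closer to senescence, that would be a mechanism for the smoking association.

Your results would support the conclusion that smoking is associated with a persistent reduction in the chondrogenic and immunosuppressive capacities of lung fibroblasts. Preserved myofibroblast differentiation suggests a selective impairment, with the cells still able to respond to other cues. Because smokers without COPD show the same changes, the deficit tracks smoking history and does not require established disease. You could state that no additional effect of mild or moderate COPD was detected, although eight or nine donors per group cannot exclude a small one.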